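A recall assay is designed to count immune cells that recognise a vaccine fragment, using wells without the fragment as its zero. Some culture media, however, stimulate cells from particular immunized mice, possibly through a cross-reacting ingredient. The zero then reads high, and subtracting it may understate the response.

Protein modellers have a comparable difficulty. AlphaFold 3 can place a receptor's own tail where a signalling partner belongs, probably nudging the supposedly unpartnered receptor toward its open form. The mechanisms are unrelated, but each reference condition may contain a replacement for the thing left out.

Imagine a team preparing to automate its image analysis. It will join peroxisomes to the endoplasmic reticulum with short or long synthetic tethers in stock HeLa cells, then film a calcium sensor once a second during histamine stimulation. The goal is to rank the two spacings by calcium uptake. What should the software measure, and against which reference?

The tempting reference, cells without a synthetic tether, is another false zero. Their protein ACBD5 already joins the two organelles and probably obscures differences between the additions. The software could score both tethers as successes although only one can restore uptake when ACBD5 is depleted.

No calculation supplies that missing condition. The team needs both ACBD5-depleted and intact cells, each with a non-bridging construct as its reference, and should test whether the tethers' difference changes between them. The program should record baseline, peak and rise. It must also measure tether signal on peroxisomes and their distance from the nucleus, because changing the linker can shift both, even at equal expression. The ranking should use only cells that are comparable on those two measures.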